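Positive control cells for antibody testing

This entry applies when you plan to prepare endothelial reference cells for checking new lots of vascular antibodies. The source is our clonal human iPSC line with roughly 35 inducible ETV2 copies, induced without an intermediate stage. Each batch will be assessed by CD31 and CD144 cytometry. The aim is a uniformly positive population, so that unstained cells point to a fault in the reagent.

1. Seed 100,000–300,000 cells/cm² on Matrigel, using the same density throughout. The high-purity procedure starts from a nearly confluent sheet the next day.

2. For the first batch, divide wells among additive-free DMEM/F12, DMEM/F12 with insulin, and the house medium. This is the choice that matters most. Rich media seem kinder, but mTeSR and especially LaSR leave more marker-negative cells, and insulin itself reduces purity. Agreement between laboratories is incomplete, so we confirm the ranking ourselves.

3. Induce with 1 µg/mL doxycycline for three days. Let the cell count decline, because it can be recovered later.

4. On day 3, use validated antibodies to measure the double-positive percentage and the number per input cell. A percentage alone can hide a poor harvest.

5. Replate on collagen IV in hECSR (human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2). It outperforms EGM2 in both number and purity, although growth slows after around three doublings.

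6. Adopt additive-free DMEM/F12 for later batches if it gives a cleaner control in sufficient quantity. Otherwise, continue with the house medium.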